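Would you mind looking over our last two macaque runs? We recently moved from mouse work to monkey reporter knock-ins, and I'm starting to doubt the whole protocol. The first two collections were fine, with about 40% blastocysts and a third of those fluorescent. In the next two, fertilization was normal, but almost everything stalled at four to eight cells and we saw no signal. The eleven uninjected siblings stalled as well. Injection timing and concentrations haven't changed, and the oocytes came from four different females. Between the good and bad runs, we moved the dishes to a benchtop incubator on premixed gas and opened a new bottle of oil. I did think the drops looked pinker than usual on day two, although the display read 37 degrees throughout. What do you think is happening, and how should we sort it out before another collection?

My best bet is alkaline medium from inadequate CO2 in the benchtop incubator. Pinker drops fit, and the stalled uninjected siblings point away from your editing protocol.

- Check the cylinder certificate (usually 5 to 6% CO2), flow, tubing, lid seal and humidification. Measure medium pH after overnight equilibration, aiming for 7.2 to 7.4.
- Replace the oil, the next suspect, since peroxides can arrest cleavage.
- Verify drop temperature with an independent probe.

To separate the causes, culture mouse zygotes in both incubators under both suspect and proven oil, about 20 per group, expecting at least 80% blastocysts. Mouse embryos are more forgiving, so insist on correct pH even if they pass.

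For the next collection, return to the original incubator with tested oil, and keep uninjected controls again.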